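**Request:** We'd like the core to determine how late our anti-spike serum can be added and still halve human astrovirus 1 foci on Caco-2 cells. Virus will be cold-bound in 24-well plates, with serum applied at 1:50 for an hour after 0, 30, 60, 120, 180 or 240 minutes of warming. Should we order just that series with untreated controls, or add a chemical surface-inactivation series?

**Reply:** Your design resembles an uptake assay, in which the agent used to halt a process can shift its apparent timing. With this virus, half-escape from polyclonal serum takes about two hours, although half-maximal genome release takes only about 43 minutes. Antibody may be acting on entry after it begins. Anyone treating the serum curve as an internalization curve would make uptake look too slow.

However, that error arises only when escape stands in for another event. You want to know how long the serum remains effective, so any late action is properly part of your answer.

Order the serum series alone. We'll divide treated counts by untreated counts, interpolate the time giving 0.5, and report it, uncorrected, for your serum and conditions.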